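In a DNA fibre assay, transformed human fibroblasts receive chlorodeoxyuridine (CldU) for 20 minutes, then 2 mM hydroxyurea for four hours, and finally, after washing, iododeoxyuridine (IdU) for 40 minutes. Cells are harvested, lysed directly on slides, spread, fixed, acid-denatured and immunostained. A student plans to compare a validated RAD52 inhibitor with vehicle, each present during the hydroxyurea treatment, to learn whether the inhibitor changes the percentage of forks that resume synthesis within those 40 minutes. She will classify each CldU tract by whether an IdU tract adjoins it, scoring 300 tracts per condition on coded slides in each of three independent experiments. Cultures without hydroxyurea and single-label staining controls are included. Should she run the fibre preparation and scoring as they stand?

The main issue is whether anything besides restart could change the fraction of CldU tracts with adjoining IdU differently in her two arms.

The antibodies can each recognise the other analogue, which could create false double labelling, but her single-label controls test that. Forks that terminate during the CldU pulse will look stalled. However, the inhibitor arrives after that pulse, so this background starts out equal, and the cultures without hydroxyurea indicate its size.

Hydroxyurea also encourages dormant origins to fire on release. These mostly give IdU-only tracts, which she does not count. An origin very close to a stalled fork can pass for restart, but with origins typically tens of kilobases apart and a resolution of a few kilobases, that should be a small contribution.

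A more serious possibility is that stalled forks lose nascent DNA, which RAD52 inhibition could alter. That would matter if whole CldU tracts vanished from the denominator. At a typical 1 to 2 kb per minute, though, her pulse labels 20 to 40 kb, while degradation at a few kilobases per hour would remove roughly 10 kb. I would expect shorter but still scorable tracts, and because synthesis resumes from the trimmed end, the IdU would still adjoin them.

Spreading stretches fibres unevenly and can leave sister strands together, which complicates length measurements, but she needs only to see whether synthesis resumed at each tract. Forty minutes allows even a fork moving at a fifth of normal speed to add a visible 8 kb or more. Any effect of the solvent is matched by the vehicle, and coded slides protect borderline calls across her three independent experiments.

None of these undermines the comparison she wants to make, so yes, she should run the preparation and scoring as they stand.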